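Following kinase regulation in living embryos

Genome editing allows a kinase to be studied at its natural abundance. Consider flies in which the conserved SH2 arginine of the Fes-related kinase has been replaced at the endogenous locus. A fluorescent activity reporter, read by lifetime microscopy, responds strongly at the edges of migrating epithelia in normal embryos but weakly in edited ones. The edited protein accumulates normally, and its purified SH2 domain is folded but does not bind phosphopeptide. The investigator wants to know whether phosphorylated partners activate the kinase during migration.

The customary reading treats the edited animal as lacking only ligand binding, but an exact edit can have more than one physical consequence. SH2 domains in this family also stabilise the active kinase through direct contact. A pocket substitution may disturb that surface while preserving the fold, and the microscope records the same weak signal for either defect.

The allele must therefore be examined at the level of individual residues. First identify the interdomain surface in a structure or model of the active enzyme, since the inhibited form may pack differently. Express the normal and edited SH2 domains with ¹⁵N, and obtain their ¹H-¹⁵N HSQC spectra under the same conditions of pH, salt, temperature and concentration. Leaving out ligand is crucial, as it exposes what the substitution does by itself. Unassigned domains also require a ¹³C/¹⁵N sample.

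Widely scattered peaks demonstrate a fold and nothing more. Express the movement of each as Δδ = √[ΔδH² + (0.14 × ΔδN)²], with both differences in ppm. Estimate background from the large group that hardly moves. Highlight on the model the residues lying about two standard deviations above it and those whose signals are lost.

A patch limited to the pocket favours the customary reading. A patch extending into the interface means the embryos may be reporting either defect. Other substitutions should then be screened by NMR before another line is made, or purified wild-type kinase tested for stimulation by ligand.

A complementary allele tests the contact itself. Add bulk or reverse a charge on the SH2 face, where direct harm to catalysis is less likely, then confirm normal affinity and measure activity. Several adjoining charges may need changing. Rescue by reversing a salt-bridge partner strongly implicates the contact and argues against misfolding.

Interface shifts justify saying that the pocket is necessary and apparently coupled to that surface. They do not prove a weaker contact, because amides also sense nearby charge. The effect is documented too narrowly to presume in the fly protein, so each allele needs its own comparison.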